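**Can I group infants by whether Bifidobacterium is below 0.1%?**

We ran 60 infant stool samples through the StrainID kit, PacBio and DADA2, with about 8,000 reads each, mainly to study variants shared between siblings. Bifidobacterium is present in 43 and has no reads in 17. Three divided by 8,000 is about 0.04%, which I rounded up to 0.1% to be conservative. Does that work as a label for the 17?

**Accepted answer**

No, because that group could include babies with 10% Bifidobacterium or more. A 16S-ITS-23S workflow can lose an abundant genus entirely in one sample and still report it in others, so your 43 positives don't vouch for the negatives. Your limit needs dividing by the strains' relative recovery, which is unknown and might be almost zero. Rounding up won't cover that.

The decisive step is to send the same extracts for short-read 16S sequencing, with different primers known to cover Bifidobacterium, plus known positives and extraction blanks. Reclassify any infant whose signal is clearly above the blanks as positive. Label the rest using that assay's validated detection limit, in percent of 16S copies.

Meanwhile, look for the genus in your reads before filtering and DADA2, including unassigned ones and close relatives. Run a mock of infant gut strains too, because the evidence is sparse and labs disagree about such dropout.

For now, say "detected in 43 of 60, a minimum prevalence." You can still use the variants you did recover for the sibling analysis.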